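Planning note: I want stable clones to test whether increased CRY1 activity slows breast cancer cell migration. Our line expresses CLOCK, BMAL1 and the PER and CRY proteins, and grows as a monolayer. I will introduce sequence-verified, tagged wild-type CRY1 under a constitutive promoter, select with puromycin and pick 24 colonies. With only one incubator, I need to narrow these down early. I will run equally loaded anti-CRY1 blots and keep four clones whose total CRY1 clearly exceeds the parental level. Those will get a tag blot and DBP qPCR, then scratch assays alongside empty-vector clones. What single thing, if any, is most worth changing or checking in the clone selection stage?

I need the first screen to retain clones in which the transgene is active, because anything discarded here is gone. Sequence verification covers construct errors, and the later DBP qPCR should expose a tag that disables repression. Four clones alongside empty-vector clones give reasonable protection against insertion effects and clonal quirks.

Ranking by total protein works when the transgene simply adds to a steady endogenous pool. CRY1, though, represses CLOCK–BMAL1, which drives transcription of CRY1 itself, and my line has the components of that loop. A working transgene should therefore push endogenous CRY1 down. It should also lower PER expression, which may reduce CRY1 stability. A clone could then have sustained repression while its total CRY1 looks only slightly different from parental. Unless the tag separates the two bands cleanly, my blot would hide that replacement, however evenly I load it.

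The parental reference may also move. Endogenous CRY1 can oscillate, and feeding or passaging can partly synchronise a culture. I don't know whether this line is rhythmic, but if it is, a modest difference could reflect harvest time.

Strong expression could outrun the feedback, so the existing screen might still yield four clones. It would favour the most extreme expressers, however, where nonspecific effects on growth could masquerade as slower scratch closure. If expression is moderate throughout, I might reject nearly everything. The later tag blot and qPCR cannot rescue those clones.

The tag reports transgene protein without the endogenous background, and I already intend to use that antibody, so changing the order costs almost nothing. The risk worth removing is discarding functional clones because feedback masks their expression. I will screen all 24 with the tag blot first and keep four with clear, full-length expression across a range of levels. The planned DBP qPCR will then establish which have increased repressor activity, without requiring total CRY1 to exceed parental.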